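A hasty microscopist, seeing vesicles stained by an antibody to all forms of a protein but not by one specific to its precursor, would declare them full of cleaved product. Yet the pattern also occurs in cells with no detectable product, possibly because folding or a partner conceals the precursor's site.

Flow cytometry offers a firmer example. The receptor Siglec-1 grips sugars on its own cell, which hide it from one high-affinity antibody. Removing the sugars brightens that stain as if more receptor had appeared, while a second antibody barely responds. In both cases, poor access can pass for low abundance.

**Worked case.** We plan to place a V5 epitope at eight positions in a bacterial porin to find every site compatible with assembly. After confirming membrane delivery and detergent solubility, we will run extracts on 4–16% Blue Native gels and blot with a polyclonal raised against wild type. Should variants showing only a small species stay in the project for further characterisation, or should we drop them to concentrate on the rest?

Dropping them would treat one reagent's silence as absence. The full complex corresponds to the unstained precursor, and adjoining subunits may act like the receptor's sugars, covering whatever epitopes the insertion has spared. The complex might also simply be scarce. Either way, defects would be overcounted and usable sites lost. Unlike sugars, however, subunits cannot be stripped off beforehand without destroying what we want to measure.

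Keep the variants. A polyclonal can show a small species clearly while missing the full complex, and an anti-tag antibody can miss it too. Divide each extract between two native blots, for antiserum and anti-V5, with wild-type and null controls. Titrate afresh, since native blots may need much more antibody. Test function by bilayer recording and cellular transport. Reject a site for impaired assembly or stability only when both probes show just smaller forms and function changes to match.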